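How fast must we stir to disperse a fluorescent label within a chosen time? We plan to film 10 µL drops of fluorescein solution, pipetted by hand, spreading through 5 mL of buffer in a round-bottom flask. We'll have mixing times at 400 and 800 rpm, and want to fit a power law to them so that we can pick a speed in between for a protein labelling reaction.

The standard treatment fits t = A/Nⁿ, where N is speed, but it assigns every change in time to stirring, even if the pipette has moved.

Let G(N, h) be the surface-fed time divided by the time for a drop falling a distance h. If surface feeding follows the power law, a measured time is t = A/(NⁿG). For heights h₁ at 400 rpm and h₂ at 800 rpm, it follows that

apparent exponent = log₂(t₄₀₀/t₈₀₀) = n + log₂[G(800, h₂)/G(400, h₁)].

In a flask like yours containing 70% ethanol, G is around five to eight for a 3.5 cm fall at these speeds, with no gain at 200 rpm. Lifting the tip that far from the surface between runs thus adds two to three to an exponent of roughly two. The size of G in buffer needs measuring.

Clamp the tip at 0 and then 3.5 cm above the liquid, and film four additions per height at each speed. Fit each height separately. Use the raised feed if its advantage exceeds the spread of the repeats, and read your speed from the curve for the height you adopt.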